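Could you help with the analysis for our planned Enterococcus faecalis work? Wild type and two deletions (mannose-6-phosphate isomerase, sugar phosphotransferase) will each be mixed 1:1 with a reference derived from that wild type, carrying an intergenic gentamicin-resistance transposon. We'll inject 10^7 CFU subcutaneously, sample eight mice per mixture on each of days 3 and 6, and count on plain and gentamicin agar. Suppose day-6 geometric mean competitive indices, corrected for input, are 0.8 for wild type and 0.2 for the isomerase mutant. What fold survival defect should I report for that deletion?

Let's put both ratios on the board: wild type over reference is 0.8, and mutant over reference is 0.2. If we ended up reporting the wrong defect, where would it have crept in?

We might first suspect the transposon, since even an intergenic insertion can alter fitness. But our wild-type mixture measures that effect, and 0.8 suggests at most a modest advantage for the reference. The same reference appears in both mixtures, so its fitness cancels when we divide the indices. To mislead us, it would have to behave substantially differently depending on its partner, and we have little reason to expect that among otherwise matched strains.

What the input correction can't see is reference cells from tissue plating less efficiently on gentamicin than those in the inoculum. We obtain the unmarked strain by subtraction, so missed reference cells get counted as test cells. If recovery were 95%, the true indices would be about 0.71 and 0.14, giving fivefold instead of fourfold. A resistance marker under routine selection should give close to full recovery, though, and any such loss makes our estimate conservative. Subtraction is also noisy when the mutant is only a sixth of the total, so patching colonies from plain agar onto gentamicin would help for mice whose two counts nearly coincide. Nothing here calls for a further correction.

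So we divide 0.8 by 0.2 and report a fourfold survival defect relative to wild type at day 6, equivalent to a normalised competitive index of 0.25. Taking 1/0.2 would give the defect against the marked reference instead. We get the confidence interval by back-transforming the interval for the difference in mean log indices between the two groups, and describe the result as competitive survival, since recovered CFU reflect both growth and clearance.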